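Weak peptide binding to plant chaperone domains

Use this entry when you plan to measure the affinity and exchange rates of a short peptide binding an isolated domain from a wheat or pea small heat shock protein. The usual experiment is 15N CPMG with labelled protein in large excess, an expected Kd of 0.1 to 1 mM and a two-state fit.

1. Run an HSQC titration to about 95% saturation and fit Kd. This is the essential control. For human HSP27's α-crystallin domain, a good CPMG fit with equal free and bound R2 inflates Kd about tenfold while giving correct shift differences. Plant domains may or may not do likewise.

2. Inspect the groove peaks near saturation. If they remain weak, fit their lineshapes with free-bound exchange included, to see whether a large bound R2 is still required. Interconverting bound conformations are the suspected source in HSP27.

3. Fit the dispersions with equal R2 and compare Kd values, even when peaks are sharp. If the values agree and both states relax alike, accept this fit and stop.

4. Otherwise, verify total site concentration P and peptide concentration L. A peptide shortage also lowers the bound fraction, pB, and the next step would bury that error in bound R2.

5. When weak peaks accompany a mismatch, use the titration Kd to calculate pB = [P + L + Kd − √((P + L + Kd)² − 4PL)]/(2P). Fix it and float bound R2, so that the model can accommodate both datasets. The population matters because, with P near ten times Kd, a twofold underestimate inflates Kd about tenfold. You forfeit an independent affinity, and better rate accuracy has yet to be demonstrated.

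6. Cross-check by freeing pB and fixing bound R2 from the near-saturation lineshapes. This asks whether relaxation explains the gap. Treat it as an unproven test, since CPMG pulses can refocus some of the broadening seen in lineshapes.

7. Choose the model. If step 6 brings Kd to the titration value, adopt unequal R2. If the gap persists, withhold the fixed-pB rates until you have examined the active peptide concentration and the binding model.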